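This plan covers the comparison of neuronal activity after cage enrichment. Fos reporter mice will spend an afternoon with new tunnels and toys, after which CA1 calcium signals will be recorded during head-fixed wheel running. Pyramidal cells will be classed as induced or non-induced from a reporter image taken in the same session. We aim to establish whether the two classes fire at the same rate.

Most analysts would first apply one spike detector to both classes. That probably shortchanges induced cells, whose transients per spike are smaller in slices despite comparable kinetics and intrinsic physiology. We will therefore take matching inferred rates to suggest higher or differently patterned firing in induced cells. As evidence is limited, we will check by imaging triggered spikes in patched cells from our own mice. If responses are reasonably linear, relative firing will be estimated by dividing each class's integrated ΔF/F per second by its own integrated ΔF/F per spike.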